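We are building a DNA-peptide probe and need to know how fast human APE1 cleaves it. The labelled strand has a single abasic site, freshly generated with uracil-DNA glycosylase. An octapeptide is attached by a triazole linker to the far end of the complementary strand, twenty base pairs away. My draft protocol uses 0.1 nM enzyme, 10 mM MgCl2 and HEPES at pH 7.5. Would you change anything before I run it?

Your protocol suits this probe. The concern with peptide conjugates arises when the abasic sugar itself is tied up in a thiazolidine; incision is then slow and calls for 0.1 mM magnesium at pH 6.8. Here the peptide sits at the end of the other strand, so APE1 meets an ordinary abasic site and should cut it within minutes.

Take several samples during the first ten minutes, resolve them on a denaturing gel, and calculate product as a fraction of each lane. Subtract the breakage seen without enzyme, and read the rate from the early points.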